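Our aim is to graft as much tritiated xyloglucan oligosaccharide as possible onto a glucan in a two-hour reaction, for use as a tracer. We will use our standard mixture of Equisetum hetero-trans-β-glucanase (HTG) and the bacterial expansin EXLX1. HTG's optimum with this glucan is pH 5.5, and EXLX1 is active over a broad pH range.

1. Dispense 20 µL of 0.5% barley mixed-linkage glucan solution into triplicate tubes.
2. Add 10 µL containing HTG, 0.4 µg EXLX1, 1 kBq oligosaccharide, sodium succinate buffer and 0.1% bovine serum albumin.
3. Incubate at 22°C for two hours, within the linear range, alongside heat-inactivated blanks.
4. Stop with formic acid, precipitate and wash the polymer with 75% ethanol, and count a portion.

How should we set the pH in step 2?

The donor here is barley mixed-linkage glucan already in solution, and that largely settles how much say EXLX1 should have in the pH. Expansins loosen contacts between packed polysaccharide chains, which can help an enzyme reach an insoluble substrate such as cellulose. Dissolved glucan is already accessible, so I expect little benefit from EXLX1. Even if it helps with some aggregated chains, its broad pH range gives me no reason to move away from the optimum of HTG, which actually makes the bond.

I do wonder whether the pH giving the most grafting also gives the most recovered tracer. HTG cuts a glucan chain and joins one piece to the labeled oligosaccharide, so the products will vary in length, and very short ones could wash away in 75% ethanol with the unused acceptor. Faster reaction could then mean more label lost. But each tube holds 100 µg of polymer against only 1 kBq of acceptor, a tiny molar amount at usual tracer specific activities. The reaction is also still linear at two hours, which argues against extensive shortening of the chains. I expect nearly all the product to precipitate.

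That linearity also makes acceptor exhaustion or substantial enzyme decay unlikely, so I see no need to trade initial rate for stability. The albumin should limit loss of enzyme to the tube walls, and the heat-inactivated blanks account for free oligosaccharide trapped in the pellet.

The buffer is diluted threefold when the 10 µL joins the glucan, but this glucan is neutral and has essentially no buffering capacity. Succinate has a pKa near 5.6, and the transfer reaction neither releases nor consumes acid, so an ordinary buffer concentration should hold the pH well.

I am confident the straightforward choice is right. Use sodium succinate to give pH 5.5 in the final 30 µL, and run the outline as written.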